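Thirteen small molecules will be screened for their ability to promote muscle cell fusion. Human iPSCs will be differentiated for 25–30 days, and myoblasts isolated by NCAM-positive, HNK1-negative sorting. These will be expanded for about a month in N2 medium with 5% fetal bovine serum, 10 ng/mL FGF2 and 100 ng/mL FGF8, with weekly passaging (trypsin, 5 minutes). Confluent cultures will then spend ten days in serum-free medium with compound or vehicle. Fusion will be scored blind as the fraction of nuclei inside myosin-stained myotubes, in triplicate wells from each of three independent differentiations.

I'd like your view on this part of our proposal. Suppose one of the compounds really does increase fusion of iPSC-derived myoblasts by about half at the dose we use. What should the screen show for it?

I'll follow the nuclei from the sorter to the final fraction. Sorting for NCAM and against HNK1 enriches myoblasts and removes much of the neural population. During expansion, those cells could remain myogenic, differentiate early, senesce or be diluted by contaminants.

My first concern is deterioration with passaging. A month of weekly splits is only about four passages, however, and iPSC-derived myoblasts are developmentally young cells, supported here by serum and FGFs. Five minutes of trypsin is routine, and clipped surface proteins are replaced long before fusion is scored. To erase the effect, deterioration or overgrowth would have to leave very few competent cells. That seems unlikely, and it would show as slow growth or almost no myotubes in vehicle wells. A moderate loss would lower both arms and largely preserve their ratio.

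At confluence, withdrawing serum and growth factors sends nuclei into myotubes or leaves them in mononuclear cells. Could vehicle wells catch up over ten days? A 50% gain becomes impossible if the baseline exceeds about two-thirds of the competent nuclei, but these cultures usually fuse incompletely, so I expect room for an increase.

Finally, nuclei can leave the count if large myotubes detach or unfused cells die. Hiding the effect would require losing roughly 40–50% of the treated myotube nuclei selectively at typical baselines, which should be evident from bare patches and the total nuclear counts already being collected.

I expect the screen to show the compound as a hit, with a fusion index about 1.5 times that of its matched vehicle. For illustration, 20% would become about 30%, or 30% about 45%. Baselines will vary between differentiations, so the relative increase within each should be the more consistent result. The expansion step can stand as written.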